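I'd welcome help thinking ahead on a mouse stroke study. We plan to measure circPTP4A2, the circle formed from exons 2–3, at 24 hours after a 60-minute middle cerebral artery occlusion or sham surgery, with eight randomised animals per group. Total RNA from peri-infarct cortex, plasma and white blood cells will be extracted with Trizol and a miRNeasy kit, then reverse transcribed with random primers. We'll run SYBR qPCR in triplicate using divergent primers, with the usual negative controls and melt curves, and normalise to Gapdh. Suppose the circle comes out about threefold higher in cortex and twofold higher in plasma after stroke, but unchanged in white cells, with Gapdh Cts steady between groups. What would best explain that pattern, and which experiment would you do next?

The best explanation is that stroke raises circPTP4A2 in peri-infarct cortex, and that some of it probably reaches the blood, in extracellular vesicles or from damaged cells across a leaky barrier. I would next sort neurons, astrocytes, microglia, endothelium and infiltrating leukocytes from stroke and sham cortex, and measure both the circle and linear Ptp4a2 in each. If the assay is new, first sequence the back-splice junction and confirm RNase R resistance using leftover RNA.

The increases themselves are credible. Divergent primers should not amplify the ordinary linear transcript, random priming captures circles, and steady Gapdh Cts argue against a shifting reference. Threefold and twofold changes correspond to about 1.6 cycles and one cycle, which eight animals per group can reasonably resolve, although plasma will be noisier. The shams account for anaesthesia and surgery.

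Unchanged white cells argue against induction in circulating leukocytes as the reason for the plasma rise. That makes injured brain the leading candidate source, though parallel increases do not establish where plasma RNA originates.

Sorting is the most useful next step because bulk cortex cannot distinguish more circle per cell from a changed mixture of cells. A rise within one population would identify the cells to target. If linear Ptp4a2 rises alongside it, increased host-gene transcription is likely, whereas a rise in the circle alone suggests altered back-splicing or stability. Junction-specific knockdown in those cells could then test whether plasma levels fall and stroke outcome changes.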